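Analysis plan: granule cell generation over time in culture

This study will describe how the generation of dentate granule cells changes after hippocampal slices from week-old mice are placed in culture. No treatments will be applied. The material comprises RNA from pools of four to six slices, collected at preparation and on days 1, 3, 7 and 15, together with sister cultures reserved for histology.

The primary qPCR outcome will be DCX, with Hes5 as the secondary outcome. NeuroD1 will not be used to infer neurogenesis. Despite identifying differentiating progenitors in vivo, it can remain close to its starting abundance in cultured slices through a roughly 90% loss of granule cell production, falsely implying preservation.

For every pool, ΔCt will equal target Ct minus reference Ct. Expression relative to freshly prepared slices will be reported as 100 × 2^−(ΔCt − mean day 0 ΔCt). We anticipate that both outcomes will approximately halve by day 3 and subsequently reach 20–30%. Neither will be translated into a production rate, because both underestimate the decline.

Support for these expectations is limited, so histology will decide whether each marker is accepted. Sister cultures will receive a 48-hour BrdU pulse beginning on day 0 or day 7 and be fixed 14 days after it ends. Cells positive for both BrdU and Prox1 will be counted per dentate area. A transcript that is unchanged despite falling counts will be rejected, and any later drug experiment will require fresh validation.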